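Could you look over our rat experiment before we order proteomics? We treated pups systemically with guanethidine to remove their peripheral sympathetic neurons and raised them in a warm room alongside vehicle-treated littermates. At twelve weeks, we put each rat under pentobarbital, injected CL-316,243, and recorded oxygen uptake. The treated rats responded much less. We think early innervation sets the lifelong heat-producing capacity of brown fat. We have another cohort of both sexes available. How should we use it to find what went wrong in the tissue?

Repeat the CL challenge with the rats awake before you spend anything on proteomics. The drug reaches fat without nerves, but the heart and lungs must supply the extra oxygen. Pentobarbital depresses both, and your treated rats probably cannot compensate. Healthy fat could therefore look badly defective, even with matched anesthetic doses and saline controls.

The evidence comes from limited mouse work, and the circulatory explanation is unproven. Pilot these mouse settings and adjust them for rats.

1. Weigh the animals and record them singly in metabolic cages at 33 °C, allowing about 90 minutes for acclimation.
2. Give saline to reveal the handling response. Wait for energy expenditure (EE) to settle, using the same pilot-derived interval throughout.
3. Give CL subcutaneously at 1 mg/kg and record for about three hours.
4. Subtract settled baseline EE from the sustained mean. Try 40–180 minutes for every rat, confirming that neither injection spike intrudes.
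5. Fit `induced EE ~ treatment * sex + body mass`, compare treatments within sex, and check whether movement explains any gap.

Next, test the fat away from its blood supply. Digest fresh tissue with collagenase and read steady oxygen consumption at baseline and after successive additions of 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Run treated and control samples together, then repeat with chambers swapped. Report basal and basal-normalized rates. Since normalization only describes responsiveness, add depot mass, UCP1, and respiratory chain proteins.

Also confirm that your room was thermoneutral from birth. Otherwise, controls may have recruited extra brown fat through their nerves, a real difference that a few warm hours cannot undo.

Order the proteomics if the tissue itself proves abnormal. If it is normal, look outside brown fat for any deficit that persists in awake rats.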